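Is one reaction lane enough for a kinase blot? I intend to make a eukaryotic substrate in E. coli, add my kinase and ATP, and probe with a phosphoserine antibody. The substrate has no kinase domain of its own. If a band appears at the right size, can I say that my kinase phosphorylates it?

No, because the substrate may arrive phosphorylated. The plant protein AtUBP1b leaves E. coli with phosphate on serine, threonine and tyrosine, though it is only one example. Check yours by blotting about 5 µg with and without lambda phosphatase. Don't assume treatment gives you a blank, since AtUBP1b's signal, judged by eye, is only partly removed. Above all, put a no-kinase sample from the same preparation on every blot, and credit your kinase only with signal that rises above that lane.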